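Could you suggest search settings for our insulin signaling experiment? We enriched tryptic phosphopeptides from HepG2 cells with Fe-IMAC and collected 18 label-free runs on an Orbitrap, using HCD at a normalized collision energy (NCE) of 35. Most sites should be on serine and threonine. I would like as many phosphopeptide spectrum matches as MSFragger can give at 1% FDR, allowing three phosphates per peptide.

At NCE 35, most phosphate leaves serine and threonine during fragmentation. Variable modifications predict fragments that retain it, so search phosphate only as labile mass offsets. Even triply phosphorylated peptides can be identified from their summed offset.

A hybrid search using both representations seems safer, but its intact-phosphate candidates contribute little evidence. Expect offsets alone to give roughly 15% more matches than hybrid. That lead would be a few percent with TMT and about nothing at NCE 25.

1. Delete phosphate from the variable modifications.
2. Enable labile mode with offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y.
3. Enable delta mass localization with a fragment remainder of −18.01056. Leave diagnostic and peptide remainder ions empty.
4. Keep neutral loss removal on, since water loss mimics the remainder.
5. Report shifts as variable modifications, run Percolator and filter to 1% FDR.
6. Assign sites with PTMProphet in lability mode, omitting the phosphoric acid neutral loss.

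Count confidently localized sites separately, because extra matches do not guarantee better localization.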